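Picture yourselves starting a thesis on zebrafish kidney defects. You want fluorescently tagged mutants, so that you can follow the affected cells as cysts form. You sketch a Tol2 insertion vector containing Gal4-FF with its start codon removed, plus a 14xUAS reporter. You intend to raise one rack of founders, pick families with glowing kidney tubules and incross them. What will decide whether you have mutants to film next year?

Each tagged mutant begins as an insertion that someone sees glowing, and only some of those will involve the kidney. So you need plenty of lines. Gal4-VP16 gives you about one for every seven preselected founders. Gal4-FF gives dimmer embryos and a third as many lines at most, which can leave your rack with none. You may fear toxicity, yet very bright Gal4-VP16 larvae can be free of visible defects. Compare any gentler activator with it in injected embryos before raising fish. For this thesis, put Gal4-VP16 in the vector.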